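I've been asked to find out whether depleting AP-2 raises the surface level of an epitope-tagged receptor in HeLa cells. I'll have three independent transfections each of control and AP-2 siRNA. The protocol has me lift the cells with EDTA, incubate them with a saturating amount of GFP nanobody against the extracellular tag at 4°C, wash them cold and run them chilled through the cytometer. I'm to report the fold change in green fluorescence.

Can I take green to mean surface receptor here? I wouldn't if the nanobody were available while the cells were trafficking, since it would then mark receptor that had been exposed at any point. In living worms, a secreted-nanobody reporter for DMA-1 actually fades in PVD neurons lacking AP-2. That probably reflects loss of a labeled internal pool, although the cause is unsettled.

My cells, though, first meet the nanobody at 4°C and stay cold until they are read. Uptake is stopped at that temperature, and nanobody can't cross an intact membrane. Whatever was already in endosomes stays unlabeled, so brightness does report surface receptor.

The ordinary analysis will do. I'll gate on single cells that exclude a viability dye, keep detector settings fixed, and use stained cells without the tag as background. For each transfection, I'll subtract that background from both medians and divide the knockdown value by the control value. After confirming depletion by blot, I'll report the three ratios and read a consistent increase as more receptor on the surface.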